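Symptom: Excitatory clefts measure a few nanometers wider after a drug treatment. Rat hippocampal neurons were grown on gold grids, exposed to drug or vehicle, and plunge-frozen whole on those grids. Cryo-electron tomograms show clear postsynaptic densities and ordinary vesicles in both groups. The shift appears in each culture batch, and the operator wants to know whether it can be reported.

Compare drug with vehicle as usual, using identical membrane landmarks and treating independent cultures as replicates. Artificial widening is a concern after homogenization, when terminals left with only an open patch of postsynaptic membrane can have clefts about 30% too wide despite a convincing density. Such samples need their sealed terminals measured separately as a control. These neurons were frozen whole where they grew, so no isolation step tore their postsynaptic membranes. Report the shift with its confidence interval as a difference between intact synapses.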